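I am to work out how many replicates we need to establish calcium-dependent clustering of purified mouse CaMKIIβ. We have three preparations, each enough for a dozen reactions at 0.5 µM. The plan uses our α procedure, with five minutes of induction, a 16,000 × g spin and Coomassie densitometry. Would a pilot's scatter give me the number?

Before counting tubes, I notice that the strength of this test was chosen for a different target. Anything that responds less strongly can sit below the threshold and look inert. Sparse neuron labelling has this trouble: a dose of activating vector that suits the hippocampus can leave infected cerebellar cells dark, probably because their requirements for switching on differ.

My borrowed dose is the centrifugal force. Induced β clusters mostly stay in the supernatant at 16,000 × g, probably being smaller or less dense than those of α. My pilot would show almost no effect, and I would either demand far too many replicates or abandon a real response.

So I will size the experiment from a pilot at 100,000 × g, where β clustering rises above background. I will pre-clear each stock at that force for 45 min at 4 °C, then spin induced and non-induced reactions for 30 min at the same force and temperature. The paired differences in pellet/(pellet + supernatant), across preparations, will give me my first estimate of the replicates needed.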